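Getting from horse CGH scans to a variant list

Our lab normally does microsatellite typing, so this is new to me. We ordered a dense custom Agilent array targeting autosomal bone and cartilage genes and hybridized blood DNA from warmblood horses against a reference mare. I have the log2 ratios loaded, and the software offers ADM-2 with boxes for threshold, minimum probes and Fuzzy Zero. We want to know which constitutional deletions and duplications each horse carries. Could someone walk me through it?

Best answer: Let the software be generous, then judge each call by how far its individual probes move. That division of labour matters more than anything else here.

1. Look at each array's derivative log ratio spread. Reproducibility falls off above 0.2, and at 0.3 or above you should redo the array.
2. Enter 6 as the threshold, untick Fuzzy Zero, and tick centralization and GC correction.
3. Set the minimum to two probes, with an absolute average log2 ratio greater than 0.3.
4. Export the probe values. For each gain, count those at or above +0.5, and for each loss, count those at or below −0.8. Drop the call if they make up less than a third of its probes. With exactly three probes, two must qualify.
5. Scroll through all target regions in every horse, whether called or not. Rate each candidate likely, possible or unlikely by comparison with adjacent probes and background noise, and get a second opinion on the profiles.
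6. Test whatever you intend to report with qPCR or another independent assay. Be especially wary around centromeres.

You may be tempted to skip the export and just type 8 in the threshold box. However, the score behaves like |mean log2 ratio| × √(probe count) / noise, so a weak artifact can pass through sheer length. Many real variants cover just two to five probes and only scrape past 6, and you could lose about half your true calls. Fuzzy Zero and a three-probe minimum also cost real variants. Step 4 costs few, because true single-copy changes approach +0.58 or −1.

The recipe has only limited backing, from human arrays. Compare settings by how many proven and disproven horse calls each keeps, including small variants, as large ones won't discriminate. Ease step 4 if your true ratios run low, and replicate several horses to gauge misses. Don't apply the amplitude filters to sarcoids, other tumours or mosaic animals.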